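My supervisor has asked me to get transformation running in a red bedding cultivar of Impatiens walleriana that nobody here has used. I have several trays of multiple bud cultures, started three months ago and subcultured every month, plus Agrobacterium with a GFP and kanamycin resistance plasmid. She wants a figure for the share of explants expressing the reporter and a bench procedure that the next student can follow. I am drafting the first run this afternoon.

I will build the procedure around six days of co-culture on filter paper that is only just damp. My habit is to stop at two or three days, but this tissue gives next to nothing by then, and even five is poor. At six or seven, about three explants in ten is a reasonable expectation. The usual reason to hurry is overgrowth, and keeping the paper so dry buys me as long as ten days. Using dry paper and still stopping early would waste that protection.

My bench sequence will be as follows.

1. I separate the buds into clusters of roughly 5 mm. My cultures fall within the suitable age of two to seven months.
2. I make half-strength MS with sucrose at 30 g/L and acetosyringone at 200 µM, pH 5.4, and resuspend the bacteria to an OD600 of 0.5.
3. I submerge the clusters for half an hour at room temperature, then pipette away the suspension.
4. I arrange ten on filter paper in each 100 mm dish, using no agar and only about 40 µL of inoculation medium. That volume really is in microlitres.
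5. I leave them six full days at 24°C in the dark, checking that they are neither drying out nor being overrun.
6. I transfer them straight onto bud multiplication medium with 50 mg/L kanamycin plus 250 mg/L carbenicillin. Shoots should appear in five to eight weeks. Selection stays the same for elongation, and kanamycin drops to 35 mg/L for rooting.

The timing is thinly documented, and the other settings are only working values. Since this cultivar is new to us, I will run three, five, six, seven and nine days, with four plates each, on two occasions. I will score GFP, browning and overgrowth at a fixed interval from inoculation, then keep the earliest transfer day that gives close to the best expression and sound shoots.

I will report stable plants separately, requiring uniform fluorescence and molecular proof of integration, with one event allowed per original cluster.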